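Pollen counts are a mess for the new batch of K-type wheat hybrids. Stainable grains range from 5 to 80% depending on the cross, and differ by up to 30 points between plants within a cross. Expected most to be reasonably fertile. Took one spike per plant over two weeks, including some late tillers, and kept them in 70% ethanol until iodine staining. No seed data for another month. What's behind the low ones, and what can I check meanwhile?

My best bet is real differences in restoration between crosses, exaggerated by your sampling. K-type restoration is often incomplete and depends on both parents. The spread within crosses more likely reflects spike age, late tillers and weather over those two weeks. Immature pollen has little starch and stains as if sterile. Storage in 70% ethanol is standard and unlikely to be responsible.

First, sort the counts by date and tiller type, if recorded. Then resample low and high crosses with a normal-cytoplasm check, using five plants each and the earliest tillers still available. Take anthers just before shedding from basal florets in the middle of the spike, and count at least 200 grains, scoring only round, fully dark ones as fertile.

A low check points to staging, stress or technique. A consistently low cross beside a good check suggests weak restoration in that combination, so see whether its male parent carries 1BL.1RS, which lacks Rfv1. Persistent differences between plants suggest a segregating parent or mixed seed.

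Bag any unflowered heads today and watch for anther shedding. Grain swelling will be visible about ten days after flowering, though on open heads it may reflect outcrossing. Keep the middling crosses until harvest, since modest pollen fertility can still give good seed set.

If a nearly sterile cross has a male parent with intact 1BS, pollinate a few spare F1 heads with a 1BL.1RS maintainer and score the progeny carrying 1BS before blaming its Rfv1 allele. For unknown reasons, a working allele can fail in the F1 yet restore normally in the backcross.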